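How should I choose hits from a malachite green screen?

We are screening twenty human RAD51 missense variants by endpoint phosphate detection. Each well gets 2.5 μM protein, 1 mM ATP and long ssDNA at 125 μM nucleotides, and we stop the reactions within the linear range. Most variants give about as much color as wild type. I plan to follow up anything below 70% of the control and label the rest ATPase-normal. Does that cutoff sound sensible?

Fix the DNA level before choosing any cutoff, because your control is probably running slow. Wild-type RAD51 hydrolyzes ATP fastest when there is roughly enough ssDNA to accommodate it, and you have about seventeen times that amount. Variants are not necessarily slowed equally, so one with around 60% of normal peak activity could pass your screen.

Rebuild the plate around DNA = 3 × protein, which gives 7.5 μM nucleotides. Assign one column to each protein, with rows at 0, 2.5, 5, 7.5, 10, 15, 25 and 75 μM. Include wild type on every plate, subtract enzyme-free blanks and convert the color to ATP per protomer per minute. Score variants in the row where wild type is highest. Masking has been described for just one variant, so comparing that row with the last will show whether it affects yours.

The columns also help sort your hits. A variant that tops out in a later row may bind or assemble poorly, so requantify it and run a binding assay. One that tops out in the control's row, only lower, probably has some other defect.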